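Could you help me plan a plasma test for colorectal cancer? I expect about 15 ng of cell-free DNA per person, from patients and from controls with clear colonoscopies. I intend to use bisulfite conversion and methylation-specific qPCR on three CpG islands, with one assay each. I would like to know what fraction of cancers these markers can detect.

Start with two assays per island. In low-input urine testing for prostate cancer, assays on different regions and strands of an island often detect different patients, and combining them usually gains more sensitivity than it loses specificity. In your plasma samples, treat the overlap as unknown. One assay cannot show what another region would find.

1. Design a forward-strand and a reverse-strand assay on different regions of each island, keeping amplicons short for fragmented DNA.
2. Run both in cases and controls.
3. Make a combined call that is positive when either amplifies, keeping the stronger signal.
4. Identify the more sensitive assay. Calculate the fraction of all cases that its partner adds, and the fraction of all controls that it adds. Expect any added controls to cost you unnecessary colonoscopies.
5. Keep the partner where its extra cancers justify that cost, and drop it where it adds mostly controls.

Then count each island once, choose the number of positive islands that meets your specificity target, and report the fraction of cancers detected at that cutoff.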